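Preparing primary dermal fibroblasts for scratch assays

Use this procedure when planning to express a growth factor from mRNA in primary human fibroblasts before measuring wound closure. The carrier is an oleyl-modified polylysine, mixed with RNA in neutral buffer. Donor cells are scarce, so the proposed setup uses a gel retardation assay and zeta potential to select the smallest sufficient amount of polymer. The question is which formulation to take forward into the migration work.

The oleyl tails make this a lipid-modified polycation, and neither proposed test measures particle size. In adherent lung cancer lines, another such carrier, C14-PEI, is more toxic and gives far brighter expression at a low ratio than with twice the polymer. That low ratio forms micron-sized aggregates despite near-complete binding and a charge around +40 mV. Whether polylysine on fibroblasts does likewise has to be tested.

1. Prepare one, two and four times the minimum fully binding ratio, keeping RNA constant so that doses are comparable.
2. Size each after mixing and in fibroblast medium, because the gel cannot distinguish aggregates from small particles.
3. Assess viability before growth factor output, since injured cells would distort wound closure. Include untreated, medium-only and polymer-only wells.
4. If less polymer means larger particles and poorer survival, raise the ratio. Keep acidic mixing in reserve, as it costs C14-PEI more expression.
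5. If all preparations aggregate or injure cells, revise mixing or dose and retest. Otherwise, take forward the lowest dispersed, tolerated ratio that yields enough growth factor.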